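Anyone assaying spores might suppose that buffer is an adequate blank for the ultraviolet absorbance of their dipicolinic acid. Yet some mutants release unknown material that absorbs in the same place, giving a healthy-looking value with hardly any acid present.

A starting baseline seems equally adequate for following gel crosslinking by fluorescence. Yet tissue matrix loses some of its own glow once the reagents are added, possibly through oxidative damage, and crosslinking is underestimated. In both cases, sample and reference differ optically in an unrecognised way, and the difference is assigned to the target.

Exercise.

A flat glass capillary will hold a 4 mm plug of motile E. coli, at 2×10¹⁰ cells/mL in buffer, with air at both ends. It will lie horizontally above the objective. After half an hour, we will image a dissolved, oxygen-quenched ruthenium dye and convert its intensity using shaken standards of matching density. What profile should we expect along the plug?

Solution. Oxygen penetrates roughly 600 µm from each end, leaving the middle anoxic. In thin droplets, E. coli under these conditions stop swimming and sediment, and we should suspect the same in a capillary. The sediment would be missing from the standards, as the spore material is from buffer, and would lower the signal during the run, as the fading matrix does. Expect calculated oxygen to decline from both ends, probably with a spurious hump between them.

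Because this dimming comes from a scattering layer under the dye, a better-matched shaken control will not dependably remove it. Check for a dense, immotile stretch using bright-field and high magnification, and mark its limits anew for every image. Oxygen should be near zero at both limits. Report that stretch as inferred anoxic, and translate intensity into concentration only in the two motile end zones.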